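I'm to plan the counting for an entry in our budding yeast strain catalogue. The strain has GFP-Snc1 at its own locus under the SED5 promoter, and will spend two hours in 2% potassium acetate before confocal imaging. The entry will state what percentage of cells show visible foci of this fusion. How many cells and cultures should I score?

This is one paralog of two, weakly expressed in stressed cells, so I should ask what it is meant to represent. The danger comes when one protein's disappearance is taken to speak for its partner or its compartment. In acetate, Snc1 goes diffuse while Snc2, for unknown reasons, stays bright on the trans-Golgi network. Locating the v-SNARE would therefore take Snc2 and an integral marker such as Drs2, which starvation can't release.

But the entry describes only this fusion. It stands in for nothing, and a low percentage is simply the right answer. I need no other strain.

I expect under 5%, so the counts must be large. At 3%, say, 500 cells would give about 15 positives. I'll score 500 from each of three independent cultures and report the three percentages with their mean.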